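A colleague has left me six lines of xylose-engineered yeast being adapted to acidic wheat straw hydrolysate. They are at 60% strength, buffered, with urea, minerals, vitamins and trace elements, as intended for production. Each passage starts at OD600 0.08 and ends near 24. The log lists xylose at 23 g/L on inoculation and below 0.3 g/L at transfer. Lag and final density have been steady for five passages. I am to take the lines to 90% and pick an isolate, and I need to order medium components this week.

Records like these arise as a batch culture works through its hexoses, then its acetate and finally its xylose, with the plateau marking where growth ran out. When a lean medium halts growth early, the plateau is low and xylose stays in the flask. Transfers then probably favour survival and short lag alone, and that would be my reason to move most lines onto yeast extract.

Here, xylose falls from 23 g/L to almost nothing in the production recipe. The cells already pass through the xylose phase every round, so I have no reason to enrich the medium. The inoculum is also light enough as it stands.

I'll order the same urea, salts, buffer, vitamins and trace elements. Since lag and density have settled, I'll move to 70%, keep restarting at 0.08, and continue upward whenever improvement stops. The sugar assay at transfer stays in the routine. At 90%, I'll streak out all six lines and compare isolates in that medium, choosing on residual xylose and final biomass, followed by lag.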